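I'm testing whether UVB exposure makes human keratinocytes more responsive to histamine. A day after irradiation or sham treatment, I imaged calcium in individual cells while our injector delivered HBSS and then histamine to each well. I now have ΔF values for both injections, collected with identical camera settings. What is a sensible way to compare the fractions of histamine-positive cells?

Fix a maximum threshold first, above the pooled HBSS noise in sham wells and below clear histamine signals. If UVB makes cells react to injection itself, an unrestricted HBSS-based threshold will rise and discard real histamine responses.

Call a cell histamine-positive when it exceeds the lower of that maximum and its own well's HBSS mean + 3 SD. Separately count HBSS responses above the maximum, since injection-sensitive cells may also enter your histamine tally. The approach comes from neurons, so confirm that keratinocyte signals stand clear of noise and that other reasonable maxima give the same conclusion.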